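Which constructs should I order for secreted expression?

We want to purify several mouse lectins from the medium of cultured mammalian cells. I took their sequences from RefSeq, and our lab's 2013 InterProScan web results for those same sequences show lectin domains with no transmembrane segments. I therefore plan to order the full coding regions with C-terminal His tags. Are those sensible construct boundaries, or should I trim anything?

Hold the order until you have run TMHMM and SignalP directly on each sequence. Your boundaries assume there is no anchor, and those reports cannot establish that. RefSeq proteins frequently match UniProt exactly, and around 2013 such queries could come back from online InterProScan with their helices silently missing. The reported cause was licensing, and altering just one amino acid made them reappear. An overlooked anchor would leave most of your product with the cells.

Confirm from transcripts and orthologs that each protein is complete, then design from the new predictions. With a cleavable signal peptide and no other helix, full length is reasonable. With a C-terminal anchor, end the extracellular region before it and put the tag there. With an uncleaved N-terminal anchor, replace it and the cytoplasmic tail with a secretion leader.

If you rerun InterProScan instead, bypass its precalculated matches and make sure the predictors run. The old fault is only informally documented, so check your version using a UniProt membrane protein and a singly substituted copy. Both should show the helix.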